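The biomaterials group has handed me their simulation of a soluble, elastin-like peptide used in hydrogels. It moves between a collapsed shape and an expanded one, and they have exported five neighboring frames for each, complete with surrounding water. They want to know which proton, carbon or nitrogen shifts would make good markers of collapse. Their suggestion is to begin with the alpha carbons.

I will screen everything, because being an alpha carbon does not make a nucleus sensitive. The larger issue is the exported water. Leaving it in would give each frame its own arbitrary hydrogen bonds, and with so few frames I could lose most markers in the spread. Continuum solvent underestimates amide proton shifts, but whatever error both shapes share drops out.

The first shell stays, frozen, only for a PM7 relaxation. After removing it, I will try SPARTA+ and UCBShift-X, which may well beat DFT at separating the shapes, and then compute GIAO shifts in COSMO water.

For each nucleus, I will average the two within-shape variances, take the square root, and require the means to differ by more than 3.29 times that amount. Only a minority should qualify. Agreement between methods will raise my confidence, while amides that gain internal hydrogen bonds on collapse need caution because their errors may not cancel.

Reports from other groups are inconsistent, and elastin may behave differently. A small parallel run with hydrated fragments will tell me whether water broadens our distributions.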